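Can a test recognise its reference sample and still miss the real thing? Microbiologists tracing a Listeria strain often screen isolates by PCR for one lineage marker. The reference tests positive, yet near-identical isolates can lack the gene, probably because mobile DNA has deleted it, and are wrongly discarded. A test that depends on one feature finds only the variants that present it.

Consider a case from food analysis.

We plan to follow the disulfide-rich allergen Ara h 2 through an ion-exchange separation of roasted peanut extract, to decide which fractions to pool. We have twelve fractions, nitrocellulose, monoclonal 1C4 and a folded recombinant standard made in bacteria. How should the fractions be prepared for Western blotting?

The standard corresponds to the reference isolate, the antibody's binding site to the marker, and the fractions to the isolates being screened. If the natural protein fails to present that site, rich fractions will look empty and be poured away. Unlike a deleted gene, however, this signal can be recovered by sample preparation.

Without reduction, 1C4 can give no signal from roasted-peanut Ara h 2 while detecting the recombinant normally. The reason is unknown. Do not omit reductant to protect the fold, or choose conditions using the standard alone. Mix three volumes of each fraction with one of 4× SDS sample buffer containing 300 mM DTT, and heat at 95 °C for 10 minutes. Run a duplicate gel for Coomassie staining, probe the blot with 1C4 at 1:1,000, and pool the fractions showing two bands near 16–18 kDa.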